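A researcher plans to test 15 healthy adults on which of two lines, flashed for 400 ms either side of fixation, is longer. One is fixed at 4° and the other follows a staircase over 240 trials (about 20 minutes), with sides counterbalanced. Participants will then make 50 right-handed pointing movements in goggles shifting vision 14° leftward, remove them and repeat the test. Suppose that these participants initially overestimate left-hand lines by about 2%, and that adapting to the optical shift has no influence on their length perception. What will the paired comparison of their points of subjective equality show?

The staircase finds the length at which the two lines look equal, and pairing subtracts each person's stable bias, leaving whatever changed between tests. A 2% bias on a 4° line is only 0.08°, so individual estimates will scatter noticeably.

With adaptation ruled out, could the procedure itself move that point? Falling alertness can weaken a leftward bias, and using the right hand can briefly draw attention rightward. Assuming individual changes scatter by roughly two percentage points, 15 people would need to lose about half their bias on average to reach significance. Fifty movements are unlikely to exert that much influence across a subsequent 20-minute test. Fatigue is more plausible, but both tests are equally long and separated by an active break, so much of it should be shared. Practice mainly improves precision.

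The paired comparison will therefore most likely show no significant change, with a mean difference near zero and left-hand lines still overestimated by about 2% afterwards.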